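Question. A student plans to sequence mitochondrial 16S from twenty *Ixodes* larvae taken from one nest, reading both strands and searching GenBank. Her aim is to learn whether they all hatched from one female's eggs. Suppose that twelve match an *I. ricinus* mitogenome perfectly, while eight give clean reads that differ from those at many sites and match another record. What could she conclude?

Model answer. The work resembles identification by best hit, in which a specimen inherits whatever name a depositor supplied, right or wrong. Even complete mitogenomes can transmit an error. JN248424.2 is labelled *I. ricinus*, although its 16S matches *I. acuminatus*, so naming a species requires references that cluster with independently identified specimens and cover the alternatives.

A false label does harm, however, only when the conclusion uses the name. Her records might well be misnamed, but her question is about maternity, and the differences lie between her own reads. Renaming either record would change none of them.

Mitochondria pass from mother to offspring, so one clutch should share essentially one 16S sequence. She can conclude, without auditing the records, that at least two females produced these larvae.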